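Does it matter how long a culture waits for equipment? For protein-producing yeast held in slow continuous culture, it can. After a longer hold, cells shifted to near-zero growth can use more sugar for upkeep and die more readily. The cause is unknown, but the general point is that a steady-looking culture can still be changing.

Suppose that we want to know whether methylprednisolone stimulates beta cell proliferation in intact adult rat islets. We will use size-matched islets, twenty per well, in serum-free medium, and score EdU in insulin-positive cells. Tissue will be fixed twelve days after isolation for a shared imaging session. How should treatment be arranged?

The fixed session leaves spare days to fill, much as busy equipment does for the yeast. Spending them untreated might weaken the response and make an active drug appear useless.

Purified adult rat beta cells on matrix without serum respond to glucocorticoids started by day 3, but can fail to respond by day 6 although still alive. Whether intact islets do likewise is untested. Yeast runs can simply be started later; with the purified cells, one can instead lengthen treatment, which keeps recruiting cells for two weeks.

Begin 1 µM methylprednisolone on day 1, renew every three days, and add 10 µM EdU on days 9–12. To test the window, also compare six-day treatments begun on days 1 and 6, each with final 72-hour labeling and age-matched vehicle. A response only in the former would confirm that delay matters.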